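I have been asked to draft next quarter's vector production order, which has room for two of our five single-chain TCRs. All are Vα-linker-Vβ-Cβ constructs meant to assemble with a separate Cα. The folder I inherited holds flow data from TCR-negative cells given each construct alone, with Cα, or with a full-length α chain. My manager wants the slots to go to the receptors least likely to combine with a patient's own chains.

First I need the α test repeated with competitors present. Nearly any lone α rescues these constructs because it has no other partner, so this folder could mislead the order. I will add a nonparental full-length β from another Vβ family and read the construct's own Vβ, then add Cα too and check that multimer binding survives. I also need CDR3α-silenced versions that express with Cα but cannot bind, since binding restored by intact parental α reveals Vα replacement. Only mispairing that survives competition should cost a candidate its slot.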